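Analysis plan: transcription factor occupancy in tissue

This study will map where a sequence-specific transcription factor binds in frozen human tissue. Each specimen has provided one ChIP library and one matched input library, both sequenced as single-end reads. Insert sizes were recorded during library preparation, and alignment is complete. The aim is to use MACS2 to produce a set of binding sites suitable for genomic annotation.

Each specimen will be called twice, once with its input and once without `-c`. Supplying input does not guarantee a cleaner list. It replaces the ChIP's own neighborhood as the source of local background, and where it runs too low, noise can become significant. Evidence for this is limited, so the choice will rest on our own data.

Both runs will use `--nomodel`, `--extsize` set to the measured insert size, `-q 0.05` and `-g 2.7e9`, followed by blacklist removal. A severalfold increase with input will be considered suspect. Reruns at `-q 0.01` and `-g 2.45e9` will expose borderline calls.

Shared peaks and those unique to each run will be assessed separately, since strong sites can conceal weak ones. We will compare summit with flanking ChIP coverage, and motif frequency with that of matched random regions.

If input mainly adds flat, motif-poor peaks, we will adopt the no-control list, excluding obvious input pileups. If it mainly removes artifacts or adds convincing sites, it will stay. We will verify established targets and report every run's count.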